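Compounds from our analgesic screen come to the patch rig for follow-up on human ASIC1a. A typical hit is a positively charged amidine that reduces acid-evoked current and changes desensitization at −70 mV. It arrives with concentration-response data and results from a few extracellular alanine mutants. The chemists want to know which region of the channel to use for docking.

Do not choose a pocket from the mutants alone, because disrupted gating can look like lost binding.

1. Compare each mutant's drug-free desensitization curve with wild type. A displaced baseline makes a missing drug effect ambiguous.
2. Measure block, decay and the steady-state shift separately at −70 and +50 mV. These can diverge: on ASIC3, depolarization weakens amiloride block and nearly removes its steady-state shift, yet spares its other gating effects.
3. For the shift, step from pH 8 to each conditioning pH for 20 seconds, with or without compound, then test drug-free at pH 6. Lengthen conditioning until the curve settles, since drugs can slow equilibration.
4. Keep calcium and internal solutions identical and use concurrent controls, so that only voltage differs.
5. Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], freeing n because slopes can change. Subtract the drug midpoint from the control midpoint at each voltage.
6. Include the pore in docking if the shift fades with block. Treat this as a lead rather than proof, and retest each hit. The voltage argument does not apply to uncharged analogues.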